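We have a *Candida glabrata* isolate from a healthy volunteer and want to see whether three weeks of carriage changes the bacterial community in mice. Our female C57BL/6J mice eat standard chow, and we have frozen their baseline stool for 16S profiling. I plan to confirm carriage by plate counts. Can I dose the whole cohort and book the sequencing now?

Pilot a few cages first, using plain water because antibiotics would alter the community you are measuring. One gavage of 10⁸ reference-strain cells can leave roughly 10³ CFU/g in the cecum after three weeks, but that finding rests on one facility. Elsewhere, clearance can take just 2–6 days, for unknown reasons, and your isolate may differ too. Plate undiluted stool homogenate twice weekly and cecum on day 21, aiming to detect 200 CFU/g or less. Book sequencing if most mice plateau and stay positive while separately housed saline controls remain negative.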